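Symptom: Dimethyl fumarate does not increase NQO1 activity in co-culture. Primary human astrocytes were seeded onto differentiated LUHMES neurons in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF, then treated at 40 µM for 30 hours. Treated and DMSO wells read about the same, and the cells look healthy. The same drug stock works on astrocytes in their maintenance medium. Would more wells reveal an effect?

Suspect the basal medium. Advanced DMEM/F12 can raise astrocytic Nrf2 activity to an apparent ceiling, leaving Keap1-directed drugs at roughly 1-fold over vehicle. Extra wells cannot restore induction, and the baseline rises even without cAMP, GDNF or neurons.

Treat astrocytes alone with vehicle or drug in maintenance medium, your current medium and Neurobasal with B-27. Choose a neuronal medium that keeps vehicle activity near the maintenance level and preserves induction. Neurobasal is the first choice, but its limited support comes from astrocytes alone, so confirm induction and neuronal differentiation in co-culture.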